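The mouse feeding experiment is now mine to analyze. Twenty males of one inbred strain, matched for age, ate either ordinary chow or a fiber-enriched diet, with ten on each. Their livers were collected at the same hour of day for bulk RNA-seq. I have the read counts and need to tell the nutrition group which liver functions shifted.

Such uniform mice could make signal-to-noise scores track read depth per gene, letting a few abundant transcripts create false hits when gene-set enrichment analysis (GSEA) shuffles diet labels. Before choosing, I'll get edgeR dispersions and boxplot normalized-count scores by abundance, 1,000 genes per box. Should the boxes keep stretching above a few dozen reads, I'll give all expressed genes' signed scores to preranked GSEA, unweighted, with gene-set permutation. Correlated genes can flatter that test, so I'll verify with camera. With steady boxes and dispersions largely over 0.1, I can shuffle labels.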